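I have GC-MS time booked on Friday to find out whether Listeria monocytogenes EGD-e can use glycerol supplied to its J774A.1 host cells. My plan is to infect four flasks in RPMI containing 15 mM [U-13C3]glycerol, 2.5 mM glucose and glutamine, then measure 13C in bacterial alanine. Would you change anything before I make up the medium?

Yes, leave out the glucose. Even at 2.5 mM, host and bacterial amino acids stay unlabelled, which would make bacteria that can use glycerol look incapable of it.

Grow the macrophages with glucose for three days. Just before infection, change to glucose-free RPMI with 20 mM [U-13C3]glycerol, and keep glucose out until you harvest six hours later. Analyse host and bacterial protein separately. This procedure labels bacterial alanine clearly. Monitor macrophage viability, because even six hours of withdrawal is not guaranteed to be harmless, and describe your result as glycerol use in glucose-deprived cells.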